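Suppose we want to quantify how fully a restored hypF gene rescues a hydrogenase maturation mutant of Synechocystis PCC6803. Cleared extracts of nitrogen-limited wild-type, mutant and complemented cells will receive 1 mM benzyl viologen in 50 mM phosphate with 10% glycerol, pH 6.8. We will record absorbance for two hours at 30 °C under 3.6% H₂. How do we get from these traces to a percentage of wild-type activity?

Most people would load the extracts directly and divide the absorbance gain by two hours. But consider what produces the trace:

Slope = extinction coefficient × path length × (dye reduction rate − dye reoxidation rate).

In untreated extract, that difference reaches zero after about 30 minutes, even anaerobically. A two-hour average therefore mostly measures a plateau.

It follows that we need a sustained slope. Desalt each extract into anoxic buffer, allowing for roughly fivefold dilution, and add 2.5 mM reduced glutathione. The peak rate approximately doubles, and reduction outlasts the recording. Protect every sample from air, since seconds of exposure multiply the initial rate by about 0.1, and glutathione restores it only slowly and partly. That loss could mimic poor complementation.

Why does the untreated reaction stop? The cause is unknown. The column might remove inhibitors or leftover oxygen, and thiols might lower the redox potential. Some of the gain could also reflect less dye reoxidation.

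The treatment helps regardless, so apply it to all three strains. Using blank-corrected maximal slopes per milligram of protein, report 100 × complemented ÷ wild type.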